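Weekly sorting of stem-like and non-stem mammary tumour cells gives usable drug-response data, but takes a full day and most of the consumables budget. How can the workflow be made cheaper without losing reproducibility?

I would sort less often and get more from each sort. Run one large sort, allow a brief recovery, and freeze single-use vials of both fractions alongside mock-sorted parental cells. Dose at a fixed time, usually 48 to 72 hours after thawing.

You may also be able to expand first. CD44/CD24-sorted transformed mammary cells can stay distinct for about a month attached in DMEM:F12 with 10% serum, 10 ng/ml EGF, 10 µg/ml insulin and 0.5 µg/ml hydrocortisone. Avoid mammosphere medium here, as attached stem-like cells can differentiate and non-stem cells die. Stability varies between labs and lines, so pilot for two weeks, and restain weekly and on assay day.

Then cut the remaining costs:

- Titrate the antibodies, since a quarter to half of the recommended amount often separates just as well. Check this at the cell concentration you actually sort.
- Move to 384-well plates with roughly 500 to 1,000 cells per well, eight doses in triplicate and buffer in the edge wells.
- Use resazurin for routine viability, reserving ATP and sphere assays for hits.
- If the stem-like fraction is rare and surface-defined, pre-enrich magnetically, provided the beads cost less than the sorter time saved.

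Before switching, compare fresh and frozen cells from three sorts for marker profile and response to a reference drug. Include a time-zero plate so that growth differences do not masquerade as resistance. If freezing changes the response, sort fresh every three or four weeks and test more compounds each time.

Vials from one sort are not independent biological replicates, so confirm key findings across three sorts.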